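An optogeneticist naturally assumes that a light sensor stripped of its key cysteine is blind. Yet bacterial transcription factors carrying one such sensor, AsLOV2 C450A, switch off under hours of modest blue light, probably because the bound pigment can change the protein's shape by another route. Closing the famous way into a switch can leave others open.

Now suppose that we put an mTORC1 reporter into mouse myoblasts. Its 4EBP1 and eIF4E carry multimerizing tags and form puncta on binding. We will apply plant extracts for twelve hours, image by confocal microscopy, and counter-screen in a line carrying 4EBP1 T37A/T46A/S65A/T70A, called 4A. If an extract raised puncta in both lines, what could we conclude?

Again, a small edit is being trusted to abolish a response, and whatever response survives will be blamed on something else. The four sites correspond to the cysteine, and mTORC1 to the light. We would call the extract an artifact, and might throw away a real inhibitor.

In fact, it would remain a candidate. In human cell lines, 4A can still gain puncta when mTORC1 is inhibited, probably through additional sites, which makes it unreliable as a counter-screen. Reports are mixed, and in myoblasts this is only a suspicion. So compare vehicle with 50 nM Torin1 for about twelve hours, adjusting until wild type responds. Include a mutant with all its 4EBP1 serines and threonines changed to alanine, and accept only a control that scores equally high both ways. Then classify the extract by blotting endogenous phospho-S6K and phospho-4EBP1.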